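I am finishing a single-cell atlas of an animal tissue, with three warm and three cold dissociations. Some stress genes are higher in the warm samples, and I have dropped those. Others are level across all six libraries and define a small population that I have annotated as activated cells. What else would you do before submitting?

Submitting now could present a product of handling as a resident cell state. Your filter catches only what warmth adds. Cold digestion can itself switch on heat shock genes and its own additional set, so shared responses pass straight through. How much this matters is poorly established across tissues. For now, describe the remaining genes as having unresolved origin.

To resolve them, repeat each protocol in replicate with 10 mM 4-thiouridine present for about 30 minutes, away from light. Run unlabeled samples to check background and any effect of the label. If possible, also label intact animals for that interval and homogenize the tissue directly, since genes with naturally fast turnover will label there too.

Fix the cells in 80% methanol, alkylate overnight at room temperature with 10 mM iodoacetamide, and quench with DTT. After sequencing, remove molecules carrying at least two T-to-C conversions and recluster with the same settings, then try other cutoffs. If the population merges with its neighbors and its markers label weakly in intact animals, preparation probably produced it. Persistence is less conclusive, because some new molecules escape labeling.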